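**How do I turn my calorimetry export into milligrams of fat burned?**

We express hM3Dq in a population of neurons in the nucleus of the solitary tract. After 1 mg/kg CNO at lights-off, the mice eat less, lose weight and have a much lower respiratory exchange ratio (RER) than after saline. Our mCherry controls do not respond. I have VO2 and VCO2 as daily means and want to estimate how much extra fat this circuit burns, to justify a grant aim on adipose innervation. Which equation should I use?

**Best answer**

The detail that matters is your 1 mg/kg dose. Although routine, it can drive brainstem neurons hard enough to cause a torpor-like state, in which mice cool, barely eat and run on fat. Your grant aim could therefore rest on general metabolic suppression. The mCherry mice cannot exclude this, because it arises from the targeted neurons themselves.

First, export the data again by hour, since a short dip in expenditure can vanish in a daily mean. With gases in ml/h, calculate:

- RER = VCO2/VO2.
- Expenditure (kcal/h) = (3.941 × VO2 + 1.106 × VCO2)/1000.
- Fat oxidation (mg/h) = 1.67 × (VO2 − VCO2).

RER reflects fat's share of the fuel. If expenditure falls, that share can grow without any extra fat being burned.

Then find a dose that can support your estimate:

1. Allow three days of cage acclimation and three of baseline. Record room temperature, because housing below thermoneutrality favours torpor.
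2. Compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg CNO.
3. Follow hourly expenditure, and take body temperature before injection and at 2 and 24 hours.
4. Select the lowest effective dose that spares both. This is the decisive step. It may be near 0.03 mg/kg, but that figure rests on one neuronal population in male mice, so check your own.
5. Because eating less also lowers RER, remove food an hour before a daytime injection and see whether RER drops below the vehicle plateau. Slower gastric emptying could still contribute.
6. At the selected dose, sum the hourly CNO-minus-vehicle differences in fat oxidation. Report higher doses separately.

If no dose separates the effects, present them together. If the grant is due first, give the dose and say that torpor-like suppression was not excluded. Any claim of satiety also needs a conditioned taste avoidance test.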